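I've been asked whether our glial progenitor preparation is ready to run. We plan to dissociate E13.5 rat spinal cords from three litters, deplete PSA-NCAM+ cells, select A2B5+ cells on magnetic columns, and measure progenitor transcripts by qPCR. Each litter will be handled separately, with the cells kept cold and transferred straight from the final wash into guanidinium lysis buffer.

RNA decay is the obvious worry, but cold handling and prompt denaturing lysis cover that.

What makes me pause is that two surface markers alone decide what enters the tube. Such definitions can admit unrelated material when used beyond the setting where they were established. The dye QUMA-1, for instance, reports four-stranded RNA in human cells but draws much of its signal from DNA in malaria parasites. Our own markers fail in E15 dorsal telencephalon, where almost four in five selected cells are neurons, and it takes a week in bFGF on fibronectin/laminin, with two passages, to lose them.

But that failure needs a change of tissue, and we are using embryonic rat spinal cord, for which this selection was developed. A week of culture would only take the cells further from their fresh state. I'll approve the plan as written: deplete, select and lyse the same day.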